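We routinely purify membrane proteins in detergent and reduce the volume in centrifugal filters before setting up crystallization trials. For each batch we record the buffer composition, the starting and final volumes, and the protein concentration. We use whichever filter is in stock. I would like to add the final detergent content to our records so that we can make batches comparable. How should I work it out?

Start by recording each filter's product line, membrane material and cutoff, because these can change the answer severalfold. Comparing micelle mass with cutoff will mislead you. DDM near 0.5 mM passes a 50 kDa PES Vivaspin almost freely, but builds up in a 50 kDa cellulose Amicon or a 30 kDa PES Vivaspin.

Estimate free detergent as initial × [1 + cf × (n − 1)], where n is the fold concentration. For dilute DDM concentrated four- to fivefold, take cf as about zero for the first device and about 0.6 for the other two. Multiply by the retained volume, then add bound detergent, usually under two grams per gram of protein. That share can dominate at crystallization concentrations.

These factors have little replication behind them and shift with detergent and starting concentration. Spin each buffer alone, assay the feed, retentate and filtrate, and confirm that the amounts balance. Your own factor is cf = (final − initial) / [(n − 1) × initial]. Assay protein-rich or lipid-rich samples directly, since they may retain more.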